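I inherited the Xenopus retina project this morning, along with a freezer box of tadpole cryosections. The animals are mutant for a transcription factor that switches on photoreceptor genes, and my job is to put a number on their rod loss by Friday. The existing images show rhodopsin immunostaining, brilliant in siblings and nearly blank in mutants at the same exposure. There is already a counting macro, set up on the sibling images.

What would that macro actually count? It finds cells with enough rhodopsin to pass a cutoff chosen in normal animals. If this factor drives rhodopsin expression, a living but faint rod scores the same as a missing one. Matching exposures won't solve that, and the siblings can't tell me how well I detect low levels.

So I need to see rods in a mutant first, perhaps a younger one, and tune the stain there. I'll give consecutive sections citrate retrieval, cold acetone or both, each with a no-primary partner. Acetone means 10 minutes at −20°C and 10 minutes drying in air, ahead of the block. That idea rests on slight evidence from mouse PAX7 and could spoil my epitope, so I'll keep it only if specific mutant signal improves. Then both genotypes get the same chosen protocol.

I also want a rod marker that doesn't depend on this factor. A rhodopsin promoter reporter would share the same weakness. I'll tabulate cells per retinal area and brightness separately. If Friday comes first, I'll say that few rhodopsin-positive cells were detected with this stain and that rod survival is unresolved.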